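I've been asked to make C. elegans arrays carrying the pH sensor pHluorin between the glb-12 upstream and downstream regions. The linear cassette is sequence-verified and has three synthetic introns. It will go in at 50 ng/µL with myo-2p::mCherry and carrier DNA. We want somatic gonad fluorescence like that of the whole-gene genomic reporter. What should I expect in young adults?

The pattern we want comes from an intact gene, while my cassette borrows only its borders. Control elements can sit between a gene's exons, and leaving them behind can silence one tissue without affecting transformation at all.

Here the omitted pieces are the four glb-12 introns, and the marker has its own promoter. I should therefore expect red pharynxes and no usable gonad signal, which I could easily blame on a dim sensor.

These particular flanks are known to require the native introns in the somatic gonad, whatever synthetic ones are present. Separate fragments suffice, presumably by joining the same array. I'll amplify intron 1, introns 2–3 and intron 4 from genomic DNA, purify the three products, and add each at 2–6 ng/µL, reducing the carrier to match. Then I'll score the gonad itself in ten or more animals from several lines.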